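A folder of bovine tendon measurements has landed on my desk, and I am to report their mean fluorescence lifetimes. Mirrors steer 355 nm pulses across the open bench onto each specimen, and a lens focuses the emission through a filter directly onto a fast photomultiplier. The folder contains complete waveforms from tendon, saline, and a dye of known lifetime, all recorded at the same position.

These waveforms arise from tendon emission crossing air and a lens to reach the detector. When excitation and emission share a germanium-core double-clad fiber, its launch end adds an early fluorescent burst that needs gating out. This bench has no fiber, so I can use the ordinary whole-decay calculation. After my routine look at the blank, I will subtract the baseline and compute τ = ΣtI(t)/ΣI(t) − t₀ from the signal I(t). The dye's centroid minus its known lifetime supplies t₀, and I will report the results as intensity-weighted means.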